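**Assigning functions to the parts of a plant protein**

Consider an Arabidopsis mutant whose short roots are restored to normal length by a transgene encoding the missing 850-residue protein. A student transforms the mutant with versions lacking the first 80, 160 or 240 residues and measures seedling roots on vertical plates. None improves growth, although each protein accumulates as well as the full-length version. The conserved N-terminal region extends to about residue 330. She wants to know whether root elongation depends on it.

Make a construct that lacks the entire region, even though all the smaller deletions failed. Each existing protein begins partway through the region, and the leftover portion may misfold, send the protein to the wrong compartment or inhibit the domains that follow. Removing that portion can bring function back. Three failures may therefore be one artifact repeated, and normal accumulation says little about folding.

1. Check the boundary against a predicted structure and an alignment of homologs, and mark the existing cuts. Choose several new starting points, such as residues 325, 335 and 345.
2. Build truncations from the C terminus too, including the N-terminal region alone, so that each part is tested separately.
3. Grow the transformants beside full-length and empty-vector controls, with enough seedlings to distinguish slight rescue from none. Check protein abundance, and keep lines with abnormal localization, since they may still function.
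4. Calculate percent rescue from mean root lengths as 100 × (construct − empty vector) / (full length − empty vector). Plot it against deletion endpoint and look for a rise near the boundary.
5. Verify any rise in independent transgenic lines.
6. Express the inactive versions in wild-type plants. Shortened roots suggest interference with the normal protein. Normal roots leave open the possibility that the leftover portion disables only its own molecule.

Rescue by a complete deletion, even if partial, shows that the region is dispensable for that level of growth on plates. It may still matter in soil or under stress. Failure at all the new endpoints supports a requirement, especially if the proteins are abundant and retain binding to a known partner. In that case, follow up with short alanine substitutions at conserved positions in the full-length protein.

There is no good estimate of how frequently recovery occurs, and the concern is probably smaller for disordered tails. The complete deletion checks it for the protein at hand.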